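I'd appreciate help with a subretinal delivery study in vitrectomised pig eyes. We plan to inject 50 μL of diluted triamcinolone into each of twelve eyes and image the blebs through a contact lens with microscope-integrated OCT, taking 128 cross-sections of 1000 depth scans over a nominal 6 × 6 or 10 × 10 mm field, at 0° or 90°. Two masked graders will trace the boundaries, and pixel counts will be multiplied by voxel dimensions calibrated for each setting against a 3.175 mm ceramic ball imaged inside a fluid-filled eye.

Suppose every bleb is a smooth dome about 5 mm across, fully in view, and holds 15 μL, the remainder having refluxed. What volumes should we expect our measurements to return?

Your supposed bleb would be roughly 1.4 mm high, so it is large relative to the sampling grid. Even with the 10 mm field, sections are nominally about 80 μm apart, giving around 60 across the dome. Summing that many slices through a smooth shape should introduce well under 1% error, whichever way you orient the scan.

Scale matters more, because the contact lens and eye alter lateral magnification, and OCT measures depth as optical path length. Using dimensions from air could inflate depth by about a third. Your calibration inside a fluid-filled eye at each setting addresses both effects, and the ball's volume, about 16.8 μL, is close to the bleb's. Some variation between eyes will remain, but a 3% error in both lateral dimensions would shift the result by only about 0.9 μL.

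Triamcinolone could also shadow the pigment epithelium and make the floor harder to trace. With a dilute suspension and the bleb fully visible, that should be minor. A consistent 25 μm boundary error across the roughly 20 mm² base would contribute about 0.5 μL, whereas a substantial distortion would need errors of hundreds of micrometres.

You should expect measurements close to 15 μL, roughly within 1 to 2 μL, with no important difference between field sizes or orientations. That is about 30% of the 50 μL injected, and it would correctly reflect the volume retained after reflux.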